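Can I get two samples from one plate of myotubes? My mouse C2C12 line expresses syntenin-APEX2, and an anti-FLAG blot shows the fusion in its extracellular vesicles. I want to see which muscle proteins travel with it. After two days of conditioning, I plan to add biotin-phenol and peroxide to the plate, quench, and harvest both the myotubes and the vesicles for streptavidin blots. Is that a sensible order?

**Best answer:** Pellet the vesicles before you label them. Your order can biotinylate myotubes well yet leave fusion-containing vesicles blank, possibly because they are so dilute. Concentrating afterwards won't recover a signal.

Take off the untreated medium, clear it, ultrafilter about tenfold and precipitate with polymer. Give the intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench before lysing, and label the myotubes separately.

The evidence is qualitative and comes from HEK293 cells, so check that your smear clearly exceeds that of a pellet given no peroxide.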